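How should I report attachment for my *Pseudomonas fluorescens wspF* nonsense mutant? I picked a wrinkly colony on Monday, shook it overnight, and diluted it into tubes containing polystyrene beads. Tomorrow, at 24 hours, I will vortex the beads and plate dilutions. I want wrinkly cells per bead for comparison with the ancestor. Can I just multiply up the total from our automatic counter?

That total could include many smooth colonies. Even this quickly, they may reach 20–40%, probably because suppressors escape costly matrix production. Beads do not reliably exclude them. Score each type separately against ancestral colonies of equal age, then calculate colony-forming units per bead as colonies × dilution factor × recovery volume / plated volume. Report total, wrinkly, and smooth / (smooth + wrinkly). On your next run, plate the inoculum too, so you can see when smooth cells accumulated. Evidence for that range is narrow, so rely on your own fractions.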